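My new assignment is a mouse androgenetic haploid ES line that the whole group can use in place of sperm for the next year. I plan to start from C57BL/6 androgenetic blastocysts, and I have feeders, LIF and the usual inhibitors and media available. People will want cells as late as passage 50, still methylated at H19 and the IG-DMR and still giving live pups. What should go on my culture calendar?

The key entry is an early medium change. In serum a2i/LIF, these cells start well methylated but slowly lose both imprints. I can't simply begin serum-free, since outgrowths formed in N2B27 won't passage.

So I'll keep feeders and a2i/LIF (1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF) constant and derive in DMEM with 15% fetal bovine serum. That start, followed by an early move to serum-free N2B27, holds both marks to about passage 60. I'm scheduling the permanent move after the second passage, however good the cells look.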